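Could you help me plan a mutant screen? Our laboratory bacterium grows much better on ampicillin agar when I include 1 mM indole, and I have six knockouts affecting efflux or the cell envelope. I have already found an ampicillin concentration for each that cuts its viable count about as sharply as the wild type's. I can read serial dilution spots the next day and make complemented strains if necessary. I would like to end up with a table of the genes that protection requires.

Give every knockout that fails at 1 mM its own indole titration before listing its gene as required. Mutations can shift the protective concentration either way, even with ampicillin inhibition matched, so a single dose could put dispensable genes in your table.

1. Set aside knockouts reproducibly protected at 1 mM. Those genes are not required.
2. Spot the remainder and the wild type on 0, 0.1, 0.25, 0.5 and 1 mM indole, both with their chosen ampicillin dose and without it. Enclose concentrations separately, since indole vapour is protective, and count at 24 hours.
3. At each level, compute log10(count with ampicillin/count without), then subtract the zero-indole value. Mark levels where indole itself impairs growth.
4. For persistent negatives, include 0.05 mM, 2 mM where tolerated, and ampicillin doses on either side.
5. Tabulate whole curves. A moved peak suggests changed dose sensitivity, while a smaller peak suggests a contribution. Reserve "required within the tested range" for flat curves that complementation restores.

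Support for these shifts is qualitative and largely from Pseudomonas aeruginosa, so let your plates establish their direction and size.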